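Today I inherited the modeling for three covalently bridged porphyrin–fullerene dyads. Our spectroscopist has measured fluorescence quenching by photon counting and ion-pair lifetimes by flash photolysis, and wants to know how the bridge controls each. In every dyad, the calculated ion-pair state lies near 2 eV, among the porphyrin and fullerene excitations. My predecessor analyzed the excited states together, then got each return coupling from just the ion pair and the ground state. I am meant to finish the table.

The return couplings need redoing first. Leaving the ground state out of the joint analysis looks economical, but the ion pair still borrows character from nearby local excitations. That leaks into its transition charge difference with the ground state, which the pairwise formula scales by the whole 2 eV. An overestimate of 30- to 100-fold is possible, enough to bury any bridge trend. Forward couplings tend to rise or fall by no more than about threefold. A clean-looking ion pair guarantees nothing.

For each dyad, I will run multistate fragment charge difference:

1. Assemble the donor-minus-acceptor charge matrix for the ground state and all low-lying bright and dark states.
2. Diagonalize it, calling eigenvalues near 0 neutral and those near ±2 charge-transfer.
3. Rotate the Hamiltonian into that basis, rediagonalize each block, and read the couplings between blocks.
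4. Enlarge the state set until the return couplings stop drifting.

Findings elsewhere are uneven, and bridged molecules may behave differently. I will tabulate old and new values and test both against the photolysis lifetimes.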